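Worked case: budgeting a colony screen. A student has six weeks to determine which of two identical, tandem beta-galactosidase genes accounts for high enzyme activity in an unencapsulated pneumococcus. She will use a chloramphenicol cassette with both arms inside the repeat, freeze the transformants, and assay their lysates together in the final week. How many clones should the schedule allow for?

Any such calculation needs the frequency of each outcome, and here it is tempting to infer those frequencies from symmetry. But alternatives that look alike need not emerge from a selection equally often, and a sample sized for even odds can easily miss a rare one. The student could reach week six with knockouts of only the weaker copy, find activity unchanged, and mistake this for redundancy with no time left.

Recovery from identical tandem genes can be extremely uneven, and the copy producing the phenotype may be the one that escapes. The effect is unexplained and documented at just one locus, so her own ratio must be measured early.

She should spend the first fortnight mapping twelve independent clones, checking that each keeps the duplication. A primer beyond the insertion is paired with an outside primer for the first copy, or a junction primer for the second.

If a copy is absent from n clones, the 95% upper bound on its share, q, is 1 − 0.05^(1/n), or 22% for twelve. Finding it with 95% confidence takes ln(0.05)/ln(1 − q) clones, which is 59 at 5% and 299 at 1%. Since q may be zero, she should reserve the remaining weeks for promoter reporters and an attempt with a position-specific homology arm, instead of further picking.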